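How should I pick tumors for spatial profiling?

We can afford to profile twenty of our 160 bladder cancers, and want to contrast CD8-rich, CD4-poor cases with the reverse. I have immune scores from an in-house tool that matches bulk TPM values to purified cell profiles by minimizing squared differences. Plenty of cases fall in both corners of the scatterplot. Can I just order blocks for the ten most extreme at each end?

First calculate Pearson r between your two scores, because those corners are exactly where fitting errors would land. A few signature genes with huge tumor TPMs can dominate the objective and hand shared T cell signal to one subset, depressing the other. You could spend your budget on tumors distinguished mainly by those genes. This can happen even if your tool trims its references, where the same genes may look ordinary.

If r is -0.3 or less, do this before ordering:

1. Ask which remaining signature gene has the highest expression in each cancer.
2. Collect the answers into one exclusion set.
3. Apply it to all 160 cancers and the purified profiles.
4. Recompute the nonnegative fit, cycling until r rises above -0.3.

Choose blocks by ranking each new score separately, since their quotient is not a cell ratio. Save the exclusion set and both correlations. If you run out of subset markers or r stays low, only total T cell scores are defensible. The cutoff is unvalidated against counts, so stain candidate blocks for both subsets before committing.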